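Does "off" mean zero? In neural circuit tracing, a receptor meant for a few selected neurons is also made faintly by their neighbours. Apparently an amount too small to detect by its tag still admits the tracer, so those neighbours are mistaken for connected cells.

In chemical switching, a plant receptor rebuilt for a synthetic compound still reacts weakly to plenty of its original hormone, probably through lingering affinity. The wrong switch is partly thrown. Both designs leave a remnant, which a sensitive readout or large dose reveals.

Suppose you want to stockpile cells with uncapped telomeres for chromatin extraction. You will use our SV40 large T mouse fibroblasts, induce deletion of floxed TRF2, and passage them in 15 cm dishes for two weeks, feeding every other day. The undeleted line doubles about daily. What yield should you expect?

Any forecast from the normal growth rate assumes that a suppressed brake stays suppressed under stress. Partial suppression may fail when the input is strong and lasting. Here p53 is the remnant, and damage at many chromosome ends is the large dose, probably activating enough of it to switch on its targets. You would overestimate the yield, and any cells that did take over might be those that escaped deletion.

Large T does not make this line p53-null. Expect target induction and arrest, although p53's responsibility for the arrest is unproven.

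1. Grow the cells you need before inducing deletion.
2. On day seven, measure Cdkn1a, Mdm2 and Gdf15 by quantitative PCR against undeleted controls.
3. Confirm that TRF2 and RAP1 have declined, and plate a twelve-day colony assay to detect escapers.
4. Consult the target results before describing the chromatin as coming from p53-inactive cells.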